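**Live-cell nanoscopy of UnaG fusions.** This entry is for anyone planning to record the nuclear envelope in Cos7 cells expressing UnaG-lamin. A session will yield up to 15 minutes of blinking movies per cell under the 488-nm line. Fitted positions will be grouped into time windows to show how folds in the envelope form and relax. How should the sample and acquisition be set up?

1. **Make the base.** Use high-glucose DMEM lacking phenol red, with 75 mM HEPES at pH 8 and 2% w/v glucose. The glucose feeds the oxygen-consuming reaction.

2. **Add 560 µg/mL glucose oxidase and 400 µg/mL catalase, even though the cells are alive.** This is the key step. Ordinary aerated medium loses photons because photo-oxidation of bound bilirubin is UnaG's main route to darkness. Scavenging extends the bright state about fivefold in the isolated protein and brightens molecules in fixed cells. Live-cell gains have no established size. Thiol, iodide and ascorbate are no substitute, as they don't extend it.

3. **Add 300–1000 nM bilirubin.** Dark UnaG relights by taking up fresh ligand, so blinking persists. Always combine it with the enzymes. Prolonged light at 300 W/cm² stops unprotected Cos7 cells moving, but in the complete mixture they survive over three hours after up to 15 minutes. Whether the enzymes or bilirubin's absorption of blue light is responsible is unsettled.

4. **Illuminate at about 300 W/cm².** No ultraviolet is required. Protection isn't assured at higher power or with extra colors.

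5. **Set spot density with bilirubin and light, never with air.** In isolated UnaG, the on-rate climbs linearly with bilirubin and the off-rate with intensity. When spots overlap, try lowering bilirubin first. That takes longer, so for one-second windows keep the overlap and apply high-density analysis.

6. **Plot localizations against time.** Recovery slows with repeated cycling even with added bilirubin, so late windows may be sparser.

7. **Check the cells.** Track movement, shape and viability after the full dose, alongside unexposed cells in the mixture and in ordinary medium. Being alive doesn't mean behaving normally.

8. **Decide.** Depart from this recipe only if your process needs oxygen or your cells tolerate it badly. Otherwise, use it for every session.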